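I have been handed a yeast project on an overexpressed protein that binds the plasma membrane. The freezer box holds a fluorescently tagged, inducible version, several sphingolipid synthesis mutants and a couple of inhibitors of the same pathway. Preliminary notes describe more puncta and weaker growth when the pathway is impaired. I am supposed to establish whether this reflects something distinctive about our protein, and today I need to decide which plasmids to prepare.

Most people would reach for soluble GFP, but it would reassure me too easily. Impaired sphingolipid synthesis leaves it alone, yet can make membrane-anchored GFP form puncta and become toxic.

So I will also build GFP terminating in the last nine Ras2 residues, match its expression to our protein's, and check that it sits harmlessly at the surface of untreated wild-type cells. Every plasmid gets every perturbation. I will compare puncta and perturbed-to-unperturbed growth ratios separately. Whatever anchored GFP reproduces I will call general, and I will pursue only the remainder as possibly distinctive.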